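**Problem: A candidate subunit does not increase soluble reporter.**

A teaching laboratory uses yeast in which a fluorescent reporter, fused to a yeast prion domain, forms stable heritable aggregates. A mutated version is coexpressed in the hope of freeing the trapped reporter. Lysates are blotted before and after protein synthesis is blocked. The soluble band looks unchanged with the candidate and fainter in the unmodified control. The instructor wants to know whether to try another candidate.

**Likely cause:** The fainter control band is the clue. Aggregates continue to absorb monomer when none is being made, which drains the soluble pool. The candidate's unchanged band may mean that extra release is balancing this drain. Discarding it for lack of an increase risks a false negative, although poor incorporation could also explain the band.

**Procedure:**

1. Confirm that both strains carry the same aggregate variant and express the same total reporter, from two unmodified copies or one unmodified and one mutated copy.
2. Time the control's decline in a pilot. About 100 minutes is a reasonable starting point.
3. Take starting samples from five or more log-phase cultures of each strain. Give half of each culture cycloheximide, and the other half cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. Collect final samples.
4. Measure the reporter entering a gel after incubation in 2% SDS at 53°C, with boiled samples for totals. Verify that its aggregates withstand the milder treatment and that totals hold steady. Aggregates get smaller during the incubation with cycloheximide, so trust a centrifuged supernatant only if its signal is monomeric.
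5. Divide final by starting soluble signal to obtain R.
6. Run semi-denaturing agarose gels. Expect smaller polymers after cycloheximide, and larger ones with both drugs than with cycloheximide alone.

**Decision:** Keep the candidate if its R is higher than the control's under cycloheximide alone and guanidine lowers its R, with statistical support for both. An R at or below 1 can pass. Renewed fading under guanidine shows that the reporter can still be captured, while the guanidine-treated control reveals the inhibitor's general effect. Loss of the heritable aggregates is not required. If the candidate fails, increase its share of total expression before rejecting it.

**Limits:** Release is inferred, and neither its speed nor net clearance is established. Evidence comes from one Sup35 mutant and modeling, so check this reporter's own baseline and dependence on Hsp104.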